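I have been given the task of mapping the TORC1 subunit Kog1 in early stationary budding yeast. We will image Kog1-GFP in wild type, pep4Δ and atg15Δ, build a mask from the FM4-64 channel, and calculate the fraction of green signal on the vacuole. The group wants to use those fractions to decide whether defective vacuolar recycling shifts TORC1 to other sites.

FM4-64 starts at the plasma membrane and marks the vacuole only once the cell has carried it there. In early stationary phase, both of my mutants do this later than wild type, and many cells have yet to clear their surface and puncta 3 h after washing. My mask could then include other compartments and miss real vacuolar membrane, changing the Kog1 fraction without Kog1 moving.

Even wild type is described as slower at this age, so I will replace the log-phase 0.5 h chase with 3 h, following a 5 min pulse at 2 µM and a wash. Because TORC1 responds to nutrients, I favour each culture's own filtered spent medium throughout, though I must confirm that 3 h suffices in it.

Before making masks, I will count cleanly rimmed cells and those with surface or punctate dye in all three strains at one culture age. Poor labelling earns a trial at 5 h, which may or may not help. If it remains poor, I will assess viability, report the proportion, and build all masks from a validated independent marker.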